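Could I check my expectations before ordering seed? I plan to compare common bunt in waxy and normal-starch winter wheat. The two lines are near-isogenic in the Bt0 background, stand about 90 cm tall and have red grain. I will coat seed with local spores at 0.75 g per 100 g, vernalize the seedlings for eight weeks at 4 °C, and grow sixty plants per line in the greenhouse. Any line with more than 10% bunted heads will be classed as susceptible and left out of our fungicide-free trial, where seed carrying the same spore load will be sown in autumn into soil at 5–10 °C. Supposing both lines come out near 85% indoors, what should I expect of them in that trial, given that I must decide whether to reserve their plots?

At 85% bunted heads, both lines look thoroughly susceptible, so I am asking whether anything about the greenhouse could produce that result in plants that would stay clean outdoors.

An artificially heavy inoculum is my first thought, but the trial seed will carry the same spore load. Assuming you use the same local collection, the races will match too. Bt0 also means there is no known major bunt resistance gene to protect either line.

Temperature deserves more thought. Eight weeks at 4 °C keeps seedlings growing slowly and may help the fungus reach the growing point, whereas sowing into warm soil can let wheat escape. Your soil will be at 5–10 °C, however, which is just the range that favours infection. That removes the most plausible route to a clean field result.

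Could the waxy line behave differently outside? Its starch might affect emergence, but I see no reason for that to provide strong protection, and slower emergence would tend to favour bunt. Height and grain colour are shared, so they do not separate the lines. Some partial resistance shows better in the field, but it would have to be remarkably strong to turn 85% into less than 10%, and nothing in this background suggests it.

Sampling error does not rescue them either. Heads on one plant are not independent, but sixty plants per line are ample for a result so far from the cutoff.

I would expect both lines to be heavily bunted in the trial, although soil moisture and winter survival could shift the percentage, quite possibly below the greenhouse figure. I am highly confident that both would exceed 10%. If the screen comes out as you suppose, class them as susceptible and do not reserve their plots.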